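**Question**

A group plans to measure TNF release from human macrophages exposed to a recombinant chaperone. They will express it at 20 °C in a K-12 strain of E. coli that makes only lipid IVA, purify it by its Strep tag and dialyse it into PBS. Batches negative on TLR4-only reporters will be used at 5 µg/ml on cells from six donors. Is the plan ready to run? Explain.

**Model answer**

Batches are declared clean because one particular response is missing. Whenever detection requires something beyond the activity of concern, cases lacking that extra property disappear from the count. For example, bacteria that escape dependence on a cell-wall supplement are undercounted on ordinary agar, probably because they must also avoid bursting to form colonies.

Here the concern is any macrophage stimulant, while the extra requirement is action through TLR4. Cobalt-purified protein from the lipid IVA strain ClearColi can pass that test yet activate monocytic cells, probably through lipoproteins. With another strain and tag, carryover is only a suspicion, but it would inflate the TNF attributed to the chaperone.

The plan therefore needs two additions. First, try polymyxin B resin, which strongly reduces the activity in ClearColi preparations despite their TLR4 silence. Begin with 200 µl per milligram for eight hours at room temperature, checking recovery on a small portion. Second, titrate treated and untreated protein at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, alongside buffer, LPS and lipopeptide. Reporters without these genes can detect synthetic lipopeptide well and still under-read the contaminants. If the resin removes a stimulant, the treated curve should fall, ideally reaching buffer level at 5 µg/ml.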